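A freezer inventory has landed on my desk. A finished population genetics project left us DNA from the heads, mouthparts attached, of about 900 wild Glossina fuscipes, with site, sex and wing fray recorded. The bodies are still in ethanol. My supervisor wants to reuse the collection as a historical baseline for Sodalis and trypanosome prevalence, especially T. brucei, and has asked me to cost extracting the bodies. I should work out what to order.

My first thought was that gut organisms call for gut DNA. But these flies were feeding in the wild, and an abdomen reportedly holds DNA from swallowed trypanosomes for up to eight days, which spans two or three meals. In the head, that signal is gone within about 24 hours. I would be paying for extracts that exaggerate infection.

The tubes we already own include foregut and salivary ducts, and such material yields Sodalis, T. congolense, T. vivax and T. brucei. Gland dissections usually put T. brucei below 1%, but several percent of heads can test positive, so I have no reason to write them off.

I will therefore order PCR reagents. I will confirm that the old DNA amplifies with tsetse primers, run ITS1 and Sodalis haemolysin assays, and sequence a selection of positives. Sites apparently lacking Sodalis will get qPCR.

As the persistence figures are only preliminary, I will budget for a few matched abdomens, reading extra trypanosome positives as either residue or immature infection. The baseline will be labelled head positivity, with no claim about transmissibility.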